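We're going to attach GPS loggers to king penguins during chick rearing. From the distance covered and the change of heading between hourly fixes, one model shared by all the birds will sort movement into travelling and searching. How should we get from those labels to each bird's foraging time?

Fit a pooled model with focused search, broad search and transit beside your planned one. The reasoning runs as follows.

Tracks contain slow, intermediate and fast steps. Two states must divide the intermediate steps between them, so winding movement can land in transit, as it does in grey and harbour seals.

For each bird, the relative gain is therefore (F + B − S)/S, where F and B count focused and broad intervals, and S counts the original search intervals.

Calculate this and map the relabelled stretches, treating all search as putative foraging. Keep two states if conclusions hold. Otherwise, use three if those stretches are slow and winding, or report both budgets if they aren't.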